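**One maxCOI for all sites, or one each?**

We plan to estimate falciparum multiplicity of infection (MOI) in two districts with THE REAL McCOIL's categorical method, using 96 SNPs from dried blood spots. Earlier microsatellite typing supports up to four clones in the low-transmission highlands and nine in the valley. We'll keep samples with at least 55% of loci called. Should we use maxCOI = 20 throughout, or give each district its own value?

**Best answer**

Your first option allows a far wider range than you believe in, and trusts the data to exclude the excess. That trust can fail when a model fits many unknowns together from patchy observations. A poor estimate of one may distort another, or the search may never settle, and a wide range gives the error room to grow.

Here the unknowns are allele frequencies and each sample's MOI. Which failure is responsible hasn't been established, but the error at low transmission is upward. You could overstate highland MOI and understate the contrast with the valley.

Take the second option. With a cap of 20, single-clone samples without one heterozygous call can receive estimates in the high teens, especially if about 40% of calls are missing or minor-allele calls outnumber major ones. Most samples come out right, and the evidence is from simulations, but your filter admits the vulnerable ones.

Standardise the rule: use the highest MOI credibly supported by independent local typing. Set maxCOI to 4 in the highlands and 9 in the valley, with the starting value, M0, inside each cap. Then rerun with other caps and starts, comparing individual estimates. Treat jumps in homozygous samples as artifacts, and raise a cap if samples reaching it are heterozygous enough to support more clones.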